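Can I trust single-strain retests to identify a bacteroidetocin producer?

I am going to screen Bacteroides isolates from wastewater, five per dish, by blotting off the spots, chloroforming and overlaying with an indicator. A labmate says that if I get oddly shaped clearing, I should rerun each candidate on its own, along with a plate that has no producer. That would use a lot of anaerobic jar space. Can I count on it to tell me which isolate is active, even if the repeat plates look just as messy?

Yes. Clearing that recurs with a lone isolate, while the matching control grows an unbroken lawn, shows that the isolate inhibits your indicator. That holds however messy the pattern is. The retest identifies the source, though streaks will not give you a measure of potency.

It is worth the jar space because the shared dish cannot answer the question. In this assay, producers of bacteroidetocin A or B often give streaks and patches, sometimes a long way from their spot. Picking the closest isolate can reward an inactive neighbor, and insisting on a circular halo can lose a real producer. How far the patches extend has not been established, so you cannot substitute generous spacing.

On the first screen, trace each spot on the underside of the dish before removing the cells. Keep any known producer on another plate. Afterward, examine the whole lawn and give ambiguous clearing no owner, even if it crosses one of your tracings.

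Next, grow each possible source by itself on two plates. Add a plate with no producer, and blot, chloroform and overlay it exactly like the rest. If all five isolates on a dish are in question, that comes to eleven plates.

Look at the control first. If it has holes too, your handling can make gaps without a producer, so correct the technique and repeat. If it is intact and none of the candidates clears anything, record the original patch as unconfirmed. If you get only compact zones, score them as you normally would.

If scattered clearing comes back only with one candidate, credit that isolate. Should the streaks make its plates awkward to read, first try pouring without swirling, which may help if the overlay is what moves the peptide. Either way, give that isolate its own dish from then on.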